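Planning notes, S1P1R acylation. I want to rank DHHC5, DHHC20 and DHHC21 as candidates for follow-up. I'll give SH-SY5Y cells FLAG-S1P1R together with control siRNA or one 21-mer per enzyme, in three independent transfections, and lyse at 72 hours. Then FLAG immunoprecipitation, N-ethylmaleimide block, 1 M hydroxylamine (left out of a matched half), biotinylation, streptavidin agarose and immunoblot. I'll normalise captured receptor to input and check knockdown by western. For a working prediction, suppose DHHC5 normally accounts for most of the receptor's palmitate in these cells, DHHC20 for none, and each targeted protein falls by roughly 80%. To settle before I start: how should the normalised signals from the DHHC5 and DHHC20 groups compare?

Palmitate generally turns over within hours, and much of your tagged receptor will be made as knockdown takes hold, so little old modification should remain at 72 hours. Residual enzyme could soften the effect, though. If DHHC5 supplies roughly 80% of the palmitate and falls by 80%, a proportional response leaves about 36% of control. Spare capacity, and capture needing only one labelled cysteine, could raise that. Erasing the difference would require a fifth of the enzyme to keep nearly all the usual receptor acylated, which is unlikely with overexpressed substrate.

A single siRNA could also silence unintended genes. To upset this ranking, it would have to cancel a large DHHC5 effect or create an equally large one in the DHHC20 group. Nothing suggests that here, and input normalisation covers changes in receptor abundance, so a second siRNA or rescue can wait for follow-up.

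Expect the DHHC5 group to give a clearly lower hydroxylamine-dependent, input-normalised signal, roughly 35–60% of control, with DHHC20 staying near control. That would rank DHHC5 ahead of DHHC20.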